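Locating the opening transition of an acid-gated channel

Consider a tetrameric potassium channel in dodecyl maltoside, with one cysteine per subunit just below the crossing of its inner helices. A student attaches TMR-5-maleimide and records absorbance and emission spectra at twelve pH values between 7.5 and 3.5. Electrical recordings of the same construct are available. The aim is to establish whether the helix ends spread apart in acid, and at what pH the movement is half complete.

The movement is best read from fluorescence anisotropy. Identical rhodamines exchange excitation energy (homo-FRET, R0 about 44 Å), which depolarizes their emission. As they separate, anisotropy rises.

The 520 nm band of dark, stacked H-dimers seems a simpler ruler, but stacking also requires freedom to turn face to face. A rigid closed gate may deny this freedom to dyes with almost no linker, so the band can grow as the gate widens. This reversal rests on one dye at one site in one protein, and its explanation is unproven. Long linkers, flexible sites or separations beyond the dyes' reach may give the conventional trend, so establish the direction with known closed and open states.

First, prepare two samples, with 0.05–0.1 and 0.4–0.6 dye per subunit. At labeling fraction p, the share of tetramers bearing k dyes is C(4,k)p^k(1−p)^(4−k). Labeled channels therefore carry mostly one dye in the first sample and mostly several in the second.

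Second, titrate both, recording A520/A554, mean emission wavelength and r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH. The letters give the vertical or horizontal settings of the excitation and emission polarizers. The sparse sample should barely change. If so, the additional depolarization of the heavy sample reports proximity, and a narrowing gap indicates spreading.

Third, confirm that the mean lifetime is constant across labeling levels and pH. Quenching or transfer to dark dimers can raise r and imitate separation.

Fourth, fit anisotropy decays with two exponentials, sharing the slow tumbling time between the samples at each pH. Missing initial anisotropy in the heavy sample reflects transfer too fast to resolve.

Finally, fit a separate sigmoid to each readout and compare the midpoints with the electrical recordings. Where the readouts disagree, favor anisotropy, but derive no distances without modeling dimers and mixed labeling.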